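A jar of forest soil given glucose can release less carbon dioxide from its own organic matter while producing more ammonium. Possibly the microbes burn the sugar but keep digesting the soil for nitrogen. In general, a by-product tracks a process only while the step connecting them holds steady.

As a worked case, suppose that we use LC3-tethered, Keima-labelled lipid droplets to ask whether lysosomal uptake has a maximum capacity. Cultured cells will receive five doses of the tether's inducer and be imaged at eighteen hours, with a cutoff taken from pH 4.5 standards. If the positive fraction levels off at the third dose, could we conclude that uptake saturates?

The dose being raised may also act on the connecting step, and a signal that weakens as a process grows can produce a plateau. Lipid corresponds to glucose, delivery to decomposition, and acidification to respiration. Lysosomes heavily loaded with lipid probably become less acidic, so additional arrivals could fall below the cutoff and suggest a ceiling that does not exist.

Saturation would therefore be unproven. Forced delivery can cause the greatest undercount at the highest doses, and fully acidic standards cannot expose it. Reset the cutoff to the 99th percentile in neutralised cells. At every dose, measure the positive fractions of LAMP1-enclosed droplets (s), free droplets (b) and all droplets (p), then estimate residence as (p − b)/(s − b). Use enclosure counts if s nears b. Because exocytosis could also flatten the curve, measure surface LAMP1 and triglyceride secreted over about six hours.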